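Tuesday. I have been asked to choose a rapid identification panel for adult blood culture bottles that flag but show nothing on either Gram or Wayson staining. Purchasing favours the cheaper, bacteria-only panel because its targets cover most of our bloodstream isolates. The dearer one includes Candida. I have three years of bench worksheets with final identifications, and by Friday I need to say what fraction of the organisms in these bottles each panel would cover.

These bottles are what remains after two stains have removed everything easily seen. Staphylococci nearly always drop out, and Wayson catches most leftover Gram-negatives but few yeasts. I could therefore lose about half my coverage with the cheaper panel, mostly to Candida albicans.

That proportion may vary between hospitals, so I will check ours. For each group, I will multiply prevalence by the fraction missed on Gram, then by the fraction of those missed again on Wayson. After rescaling the products to total one, I will add up each panel's targets.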